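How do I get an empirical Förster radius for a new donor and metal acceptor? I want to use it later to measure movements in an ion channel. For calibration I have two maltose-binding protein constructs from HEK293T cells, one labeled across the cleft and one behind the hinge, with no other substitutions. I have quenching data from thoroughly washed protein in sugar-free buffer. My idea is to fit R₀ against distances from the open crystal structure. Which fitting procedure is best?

Best answer: Establish the conformation before fitting anything. MBP with its native pocket can purify from these cells already shut, apparently around a cellular ligand that resists washing and ion exchange despite the protein's modest affinity for maltose. Your assigned distances could be wrong by several ångströms in opposite directions, and the resulting R₀ would carry error into every channel measurement.

1. Challenge both existing constructs with maltose. If they switch fully, use them. Closed-like readings that do not move point to prebound ligand. Support for this explanation is slim and the ligand is unknown, so this check matters.
2. Unless they switch, add W340A to both. The weaker pocket makes the open state accessible.
3. Titrate each labeled mutant. Expect a Kd near 280 µM instead of 2 µM. Since occupancy is [L]/(Kd + [L]), use 10 mM maltose for about 97% saturation. At 1 mM, over a fifth of the protein would remain unbound.
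4. At zero and 10 mM maltose, record donor fluorescence with and without acceptor. Repeat with a construct lacking the acceptor site. If Q is fluorescence with acceptor divided by fluorescence without it, E = 1 − Q(test)/Q(control).
5. Confirm that cleft efficiency rises and hinge efficiency falls, both reaching a plateau. Use the R₀ calculated from spectra to judge whether the changes are roughly right. Only then assign the open structure to the sugar-free samples.
6. Fit R₀ to all four efficiencies, averaging E = 1/[1 + (r/R₀)⁶] over a Gaussian centered on each crystal β-carbon distance. For short linkers, start with a full width at half maximum of 8 Å. That width is an assumption, so repeat over 6–9 Å and carry the spread into your channel estimates.

A broad distance distribution can make a response somewhat smaller than predicted, but it will not explain two pairs that never move.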